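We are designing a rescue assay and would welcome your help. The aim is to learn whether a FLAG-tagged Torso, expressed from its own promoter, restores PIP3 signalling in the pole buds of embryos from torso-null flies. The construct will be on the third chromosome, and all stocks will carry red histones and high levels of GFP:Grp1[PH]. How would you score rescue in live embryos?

Any rescue assay needs failure to look different from success. With a highly expressed binding reporter, that is uncertain, since it may find other places to dock when its proper target is missing and so imitate a working pathway.

Embryos without Torso already show this sensor at both poles, sometimes apparently over a wider area. Whether other lipids are responsible remains untested. If you scored glowing poles as rescue, a completely inactive construct could pass.

Score the contrast between membrane and cytoplasm in each pole bud, running wild type, unrescued mutants and your tagged line together. Image embryos posterior end down at 60×, taking a 20 µm stack every 30 seconds. Register the movies to cycle 10 metaphase, include the five minutes before it, and plot each embryo's average membrane-to-cytoplasm ratio. Choose metaphase for the comparison in advance, because even unrescued buds can pass for wild type 150 seconds earlier. Accept rescue only if the unrescued mutants are lower at metaphase and the construct raises their ratio towards wild type.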